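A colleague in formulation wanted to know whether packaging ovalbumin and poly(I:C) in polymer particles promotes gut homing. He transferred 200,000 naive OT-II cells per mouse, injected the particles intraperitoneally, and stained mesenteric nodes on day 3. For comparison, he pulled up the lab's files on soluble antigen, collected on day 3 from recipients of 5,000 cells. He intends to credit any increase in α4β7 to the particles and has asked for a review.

The particle group received forty times as many precursors as the comparison group. That might seem to make the test conservative, since cells competing for dendritic cells could divide less and acquire less α4β7. With soluble ovalbumin and poly(I:C), however, inputs of 50,000–200,000 lift the day 3 α4β7+ fraction above that from 5,000. Cell number alone could therefore make the particles look effective.

Matching CXCR5+ frequencies or relative egress would offer no reassurance, because neither detectably follows dose. Nor would a dose check on day 5, when the α4β7 excess has faded.

He should run both formulations side by side with 5,000, 50,000 and 200,000 cells, collecting nodes on days 3 and 5. Within each formulation and day, he should subtract the lowest-dose percentage from each higher-dose percentage and calculate confidence intervals. The particles need their own titration because the effect is known from just one regimen and its mechanism is unsettled. He can then judge the formulations at the smallest shared dose that supplies adequate events.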